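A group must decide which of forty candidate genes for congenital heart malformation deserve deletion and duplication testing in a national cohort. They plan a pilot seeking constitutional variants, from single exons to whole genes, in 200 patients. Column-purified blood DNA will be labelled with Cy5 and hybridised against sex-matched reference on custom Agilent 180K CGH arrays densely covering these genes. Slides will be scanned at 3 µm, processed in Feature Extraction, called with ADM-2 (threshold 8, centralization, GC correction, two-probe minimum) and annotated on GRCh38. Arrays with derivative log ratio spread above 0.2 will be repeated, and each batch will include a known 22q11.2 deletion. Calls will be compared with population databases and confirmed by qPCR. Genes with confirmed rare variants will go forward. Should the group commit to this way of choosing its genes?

Patient and reference DNA will differ in dye and possibly in extraction method, so some probe biases will survive in the ratio and could produce false two-probe calls. However, GC correction and the noise limit reduce these, and qPCR should remove most that remain. Blood is also a suitable source for constitutional variants.

The database comparison needs more thought, because a harmless single-exon deletion can look novel when the comparison population was tested on coarser arrays. Sequencing-based catalogues cover much of that gap, so this calls for ordinary care in interpretation. The batch control is less reassuring. A typical 22q11.2 deletion spans megabases and shifts the log2 ratio towards −1, whereas a single-exon duplication shifts a few probes by about 0.58 at best. The control could pass every time while small duplications fall below threshold 8, and qPCR cannot rescue something that was never called.

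The largest risk lies in treating genes with a hit as better candidates than genes without one. Suppose, as a rough illustration, that copy number changes in one gene explain one case in 400. That gene would yield about a dozen diagnoses among 5,000 patients, yet it has about a 60% chance of showing nothing in 200, even with perfect detection. Meanwhile, a long or repeat-rich gene has more opportunities to carry a rare but harmless variant. Confirmation establishes that such a variant exists, without connecting it to the heart defect. The shortlist could therefore reflect size, detectability and luck as much as disease relevance.

I would not commit to this selection rule, and I am fairly confident that it risks discarding worthwhile genes. Run the pilot with two changes. First, choose genes on dosage sensitivity and existing disease evidence, letting plausibly damaging pilot variants raise their priority without excluding any for lacking a hit. Second, verify detection with known single-exon deletions and duplications before running the patients.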